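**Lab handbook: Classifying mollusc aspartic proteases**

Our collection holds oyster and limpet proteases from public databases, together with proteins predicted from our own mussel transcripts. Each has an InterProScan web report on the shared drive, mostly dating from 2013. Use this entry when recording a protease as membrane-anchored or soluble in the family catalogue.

1. Run TMHMM and SignalP directly on every original sequence. Around 2013, online InterProScan could silently omit helices for exact UniProt matches, reportedly over licensing.
2. Keep old negatives as "undetermined" until retested, because normal domain hits don't prove that helix prediction ran.
3. If restricted to InterProScan, disable precalculated lookup or record one conservative substitution in a working copy, outside termini, hydrophobic segments and catalytic motifs. Either bypasses stored matches.
4. Enter "predicted soluble" only after a confirmed run finds no anchor in a complete sequence, since truncation also hides anchors.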